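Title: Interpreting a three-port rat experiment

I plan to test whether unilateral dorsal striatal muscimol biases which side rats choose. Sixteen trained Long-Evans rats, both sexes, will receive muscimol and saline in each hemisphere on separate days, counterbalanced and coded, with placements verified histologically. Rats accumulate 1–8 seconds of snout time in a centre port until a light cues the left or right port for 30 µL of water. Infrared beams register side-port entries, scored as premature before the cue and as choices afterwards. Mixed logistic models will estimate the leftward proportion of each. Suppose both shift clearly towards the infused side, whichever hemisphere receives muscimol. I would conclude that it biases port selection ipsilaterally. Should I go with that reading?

Picture a rat leaving the centre port with one dorsal striatum suppressed. Each striatum helps promote actions towards the opposite side, so weakening one should tend to favour the infused side. The proposed direction makes physiological sense, and we can ask what else might produce it.

A standing side preference, a more generous spout or an oversensitive beam would favour one fixed side of the box. Our effect reverses with the infused hemisphere, so those explanations fail. Infusion pressure and handling are covered by saline in each hemisphere, while counterbalancing addresses session order. Muscimol could spread beyond the target, and histology locates the cannula without mapping that spread. However, we are describing the effect of a dorsal striatal infusion without assigning it to a finer subregion.

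Could the scoring mislead us? Muscimol might make it harder to stay in the centre port, generating more premature entries. A general increase would not by itself shift their leftward proportion in opposite directions for the two hemispheres. Repeated pokes at one port could inflate the premature measure, but the separately scored choices after the cue shift too. Conversely, failure to see the opposite light could bias cued choices, but would not readily explain a bias before the light appears.

The strongest remaining objection is that muscimol may cause ipsilateral turning or neglect of the opposite space. Either could shift both measures, so their agreement does not isolate a decision process or a change in reward value. Yet both are ways of biasing which port the rat enters, and our beams record actual port entries. The stated conclusion does not require us to choose among those mechanisms.

If the results come out as described, we should go with the reading that muscimol biases port selection ipsilaterally. I am fairly confident that this behavioural conclusion carries little risk of misleading us.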